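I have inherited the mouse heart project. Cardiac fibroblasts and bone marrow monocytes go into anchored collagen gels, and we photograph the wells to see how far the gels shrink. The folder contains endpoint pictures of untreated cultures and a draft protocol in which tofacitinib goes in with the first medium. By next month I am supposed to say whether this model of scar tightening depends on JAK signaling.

If I follow the draft and the gels still shrink, I cannot rule JAK out. In similar co-cultures, tofacitinib given at setup can miss an effect that is nearly complete with addition a day later, while TGF-β receptor inhibition needs the early start. That pattern has thin support and may differ in my cells, so I need to vary the timing myself.

First I will photograph untreated gels daily to find the lag. If it lasts about two days, each mouse's cells get triplicates of vehicle, 1 µM tofacitinib at 0 h, and the same dose at 24 h only. The last group is my main test. Topping up from day zero is no safe replacement, because early exposure might itself change the cells.

I will pipette into the existing medium to keep secreted factors, match vehicle at both times, and check that shrinking has not started before the late dose. Then I will compare percent area lost, paired by mouse. Before believing a negative, I want to see phospho-STAT3 suppressed in spare gels.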